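An attached label can alter a molecule's contacts, and by different amounts in different company. I have been reading about two examples.

Two dye-labelled peptides assembling into fibers can appear to mix differently when their dyes are exchanged. Each dye probably disturbs each peptide in its own way, so keeping the assignment fixed doesn't remove the bias.

In yeast, two arginine-making proteins each tolerate a tag, yet tagging both can stop growth without arginine. Possibly their assembly survives only one disturbance. In neither case is a label's cost constant.

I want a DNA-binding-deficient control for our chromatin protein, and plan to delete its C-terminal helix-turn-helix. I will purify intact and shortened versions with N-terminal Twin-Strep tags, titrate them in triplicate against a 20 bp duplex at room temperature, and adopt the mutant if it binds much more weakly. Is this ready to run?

I too am combining alterations and treating one as constant. My deletion corresponds to the second yeast tag. If Twin-Strep obstructs a secondary DNA contact, the intact protein may cope while the truncation fails. I would call the domain required and adopt a control that can really bind.

So it isn't ready, because identical tags needn't cancel. I will cleave and remove both tags, or test both proteins tagged at each end. Separately, short DNA can hide a domain's contribution, so I will use 20, 40 and 60 bp duplexes, and accept the control only if binding is lost throughout.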